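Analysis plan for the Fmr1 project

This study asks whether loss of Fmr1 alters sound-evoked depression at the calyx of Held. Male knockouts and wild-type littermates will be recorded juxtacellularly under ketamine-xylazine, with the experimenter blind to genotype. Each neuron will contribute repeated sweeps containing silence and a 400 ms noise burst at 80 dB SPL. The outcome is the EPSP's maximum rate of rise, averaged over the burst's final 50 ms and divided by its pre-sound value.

The primary comparison will use cells firing spontaneously below 20 Hz, from pure C57BL/6J mice aged 30–60 days. Faster cells will be reported separately, because their synapses are probably depressed beforehand and would dilute an effect. We will avoid 129S2 × C57BL/6J hybrids, whose roughly doubled resting rate accompanies minimal further depression. As that guidance has limited support, we will check that quiet controls reach about 60% of baseline. We will also plot the outcome against spontaneous rate and compare firing between genotypes, since resting hyperactivity could imitate reduced depression.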